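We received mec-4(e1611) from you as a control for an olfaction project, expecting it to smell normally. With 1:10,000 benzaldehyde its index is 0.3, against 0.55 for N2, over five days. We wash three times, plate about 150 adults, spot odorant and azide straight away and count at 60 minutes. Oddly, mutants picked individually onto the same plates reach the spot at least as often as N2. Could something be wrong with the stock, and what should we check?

The stock is probably fine. The e1611 allele kills the gentle-touch neurons, and washing can make mec-4 worms clump for about 15 minutes. N2 then gets a head start while the odorant evaporates and spreads. Picking bypasses washing, which would explain why those animals reach the spot, though it also prods them and favors active individuals.

Clumping may vary by allele, so watch yours after plating. Keep the washes brief, place the worms on plates without odorant or azide, and wick away the drop. Wait 15 minutes, or longer if clumps remain, treating N2 identically. Then spot odorant and solvent, adding azide 5 minutes later so it doesn't trap worms before there is any odor. Excluding worms at the origin or just counting later won't equalize odor exposure.

Score both strains at the same time, after more than 2 hours. Count paralyzed worms in equal areas around each spot and calculate (odor − control) / (odor + control), since including stragglers penalizes a lethargic strain. Report the fraction trapped too. If clumps persist, picking about 20 worms per plate gives a noisy cross-check.

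To check the stock, stroke about 20 adults of each strain with an eyelash. The mutants should largely ignore it but respond to a prod with a wire. If many feel the eyelash, or chemotaxis stays poor despite the wait, ask us for a fresh thaw, and outcross if the odor defect persists.

If you need a control that smells normally, use N2. Losing touch can itself alter olfaction, so once dispersed, your mutants may even outperform N2 on dilute benzaldehyde.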